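Slow loss of radioactive metal from bacteria is easily misread as weak export. Yet the unlabeled metal added to chase out the tracer can itself slow the loss. Near growth-inhibiting doses it overloads the cells, possibly inhibiting them or diluting the tracer inside.

Similarly, immature mouse eggs given extra chromosomes can fail to divide partly because they are being filmed, perhaps because light damages the added labeled chromatin. In each case, a step taken to reveal a process becomes a treatment of it.

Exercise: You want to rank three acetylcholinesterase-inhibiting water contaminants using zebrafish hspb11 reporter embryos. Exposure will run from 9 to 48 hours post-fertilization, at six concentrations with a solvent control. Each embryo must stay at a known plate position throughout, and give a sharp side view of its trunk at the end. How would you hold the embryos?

Solution: Any restraint will be present while the response forms, so, like the chase or the illumination, it could change the result. The obvious choice, continuous tricaine, silences the muscle that these compounds overexcite. All three would look inactive.

That follows from a particular property of this reporter. It appears to respond to muscle hyperactivity, and tricaine abolishes its induction by these inhibitors, as it does with mild heat. A chase can only be moderated or replaced, but anesthesia can simply wait.

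Use small individual wells that permit movement, with 20–30 embryos per group, and confirm that exposure increases twitching. Rank compounds by the concentration reaching a threshold above control variability, such as 1.5-fold. Leave the embryos unanesthetized for the whole exposure, and add tricaine only at 48 hours, to orient and photograph them.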